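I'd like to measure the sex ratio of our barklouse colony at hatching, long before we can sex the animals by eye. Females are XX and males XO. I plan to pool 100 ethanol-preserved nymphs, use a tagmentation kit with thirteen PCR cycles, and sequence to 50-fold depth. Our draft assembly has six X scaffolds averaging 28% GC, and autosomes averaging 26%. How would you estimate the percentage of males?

You'll be judging a mixture by what survives a round of copying. Some sequences reliably fare worse in such steps, which enlarges everything else's share. People who clone evenly mixed synthetic DNA into bacteria can find many designs scarce afterwards. Nobody has settled why, and picking more colonies helps little.

Your chromosomes are the competing designs, and extra depth would be your extra picking. In the nematode Strongyloides ratti, amplified libraries from XX animals can show only about 0.68 of the expected X coverage, a wholly false male signal attributed to an X two points lower in GC. Your gap runs the other way, so I suspect that your X could read high and hide males.

The evidence across labs is inconsistent, and I can't say that barklice are affected. Settle it by establishing what females give before you interpret any pool. Make several libraries from unmated adult females, keeping preservation, DNA input, kit, cycles, sequencer and filters the same. With their X:autosome ratio as b and the pool's as R, the male fraction is 2(1 − R/b), provided that nymphs contribute equally. Run adult males too, whose R/b should be near 0.5.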